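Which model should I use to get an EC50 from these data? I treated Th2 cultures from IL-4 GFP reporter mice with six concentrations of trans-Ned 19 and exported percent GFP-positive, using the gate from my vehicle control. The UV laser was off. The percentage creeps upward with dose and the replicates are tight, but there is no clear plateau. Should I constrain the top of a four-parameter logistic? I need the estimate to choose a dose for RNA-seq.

Regate each dose against GFP-negative cells given that same concentration before fitting anything. Trans-Ned 19 can show up in the GFP channel with UV off, so your tidy curve might partly describe drug fluorescence. Tight replicates cannot exclude that. Run wild-type Th2 cultures beside the reporters in vehicle and all six doses, with identical handling. Cut at each wild-type sample's 99.5th percentile, score the corresponding reporters, and fit whatever response remains. The evidence is limited to one lab, but until these controls show whether your negatives shift, your EC50 is unresolved.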